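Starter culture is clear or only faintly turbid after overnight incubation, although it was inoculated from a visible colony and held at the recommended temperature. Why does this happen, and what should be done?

Most often the colony contained few live cells, because colonies on old or refrigerated plates look normal long after viability has fallen. Assuming E. coli or a similar bacterium, restreak or retransform, then put a fresh colony into 2 to 5 mL of rich medium.

The next possibility is selection. The broth may contain the wrong antibiotic or too much, or the colony may not be resistant, as with satellites on ampicillin plates. Check the marker and concentration, and pick a well-isolated colony from a fresh selective plate. Otherwise, growth may just be slow because of minimal medium, poor aeration or a toxic insert. Shake at 200 to 250 rpm with a loose cap and the tube no more than a fifth full, and add 0.5 to 1% glucose to repress lac-controlled constructs.

To tell these apart, inoculate from the plate into broth with and without antibiotic, alongside a known resistant strain in the selective broth. Growth only without antibiotic indicates a selection problem, failure in both suggests dead cells, and a failed control implicates the broth or incubator. If fresh colonies also fail, return to the frozen stock with new medium. If you're moving a slow mutant from rich plates into defined broth, one passage on an agar version of that broth may help, as it then meets the new nutrients and liquid culture one at a time.

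A faint culture can have a few more hours, but restart for anything important, since late growth may be plasmid-free. Starting two or three colonies separately is cheap insurance.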